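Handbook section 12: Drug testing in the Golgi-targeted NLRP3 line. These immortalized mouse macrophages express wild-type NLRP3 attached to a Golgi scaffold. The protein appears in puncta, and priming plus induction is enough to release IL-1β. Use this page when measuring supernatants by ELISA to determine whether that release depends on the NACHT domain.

1. Titrate MCC950, but expect weak inhibition at best, even with pretreatment. Clustering probably relaxes the closed conformation that this drug stabilizes.
2. Treat R258W cells in parallel. They also need no trigger but remain sensitive, which verifies the stock.
3. Include oridonin (0.5–2.5 µM) and CY-09 (1.5–6 µM), because inhibitors acting differently should still work.
4. Test a Walker A version, which cannot bind ATP. Lost activity, together with inhibition in step 3, indicates NACHT dependence regardless of MCC950.
5. Repeat these checks for new fusions, since few have been characterized.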